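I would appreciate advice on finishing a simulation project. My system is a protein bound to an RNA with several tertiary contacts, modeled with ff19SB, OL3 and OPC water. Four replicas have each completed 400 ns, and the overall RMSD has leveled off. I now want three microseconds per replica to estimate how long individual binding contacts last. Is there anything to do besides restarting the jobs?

Most people would take the flat RMSD as permission to continue, but early stability does not guarantee later stability. OPC can hold a complex together for 500 ns, yet erode interfaces and intricate RNA folds over microseconds. Your lifetimes could then mostly reflect the water model.

Build a matched set with ff14SB/OL3, SPC/E and the corresponding ions. Secure any structural metals in both sets, and take about four replicas of each to 500 ns before going further. Plot every native interface contact and RNA tertiary contact against time for the entire run, and calculate RMSD for each molecule separately. Apply identical hydrogen bond cutoffs to both sets.

If contacts steadily disappear only in OPC, do not present that as established unbinding behavior. Support for this interface effect is still narrow, and tighter binding in SPC/E does not prove accuracy, so report both outcomes.

Avoid switching to polarizable O3P as a remedy. With your force fields it can disorganize the protein from its loops and ends, which is easily misread as improved sampling.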